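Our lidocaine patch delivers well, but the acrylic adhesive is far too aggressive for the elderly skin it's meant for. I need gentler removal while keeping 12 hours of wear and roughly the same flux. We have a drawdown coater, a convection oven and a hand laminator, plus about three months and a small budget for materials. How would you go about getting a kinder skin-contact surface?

I'd first soften your existing acrylic with isopropyl myristate, which reduces skin stripping without adding a diffusion barrier. Try 10, 20 and 30% of dry weight, crosslinking to prevent residue (about 0.3 to 0.5% aluminium acetylacetonate for hydroxyl or carboxyl grades). Flux may rise, so adjust loading afterwards.

In parallel, try a 150 to 200 µm silicone gel face, which is usually gentler but harder to anchor. Coat it uncured onto thoroughly dried acrylic and cure it there, starting at 80 °C for 20 minutes, because separately cured gel can stay behind on the skin. Lidocaine can inhibit the platinum catalyst, so test a small spot first. If it stays wet or delaminates, try lidocaine in an amine-compatible silicone adhesive.

Spend a month screening, then compare Franz cell flux, fresh and after four weeks at 40 °C. Finish with 12-hour placebo wear, since steel peel predicts skin trauma poorly. Round the corners to reduce lifting.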